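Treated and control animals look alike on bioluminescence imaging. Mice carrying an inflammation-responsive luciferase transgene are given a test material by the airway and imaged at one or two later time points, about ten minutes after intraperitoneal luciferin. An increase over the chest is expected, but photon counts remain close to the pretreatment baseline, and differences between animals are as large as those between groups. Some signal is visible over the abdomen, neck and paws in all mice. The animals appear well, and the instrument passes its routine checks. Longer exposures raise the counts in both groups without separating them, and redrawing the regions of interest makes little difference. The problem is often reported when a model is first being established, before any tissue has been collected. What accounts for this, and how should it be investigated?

Most likely, a modest lung response is being hidden by background reporter activity. The chest wall and blood absorb much of the light from the lung, while superficial tissues, gut and lymphoid organs often glow at baseline. Longer exposures collect more of both. The signal elsewhere shows that the reporter and luciferin work, but imaging alone cannot establish whether the lungs are inflamed.

The quickest test is a pilot with vehicle, test material and a positive control, such as 10 µg of airway LPS in 50 µL, using three or four mice per group and harvest time. Image at about 4 and 24 hours, euthanizing a set immediately after each session and imaging the excised lungs within minutes. Then lavage one side for neutrophil counts and freeze the other for cytokine and luciferase qPCR. The results separate the main causes.

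- If excised lungs differ but intact mice do not, the signal is masked. Remove chest fur a few days ahead, since depilation irritates skin, cover the abdomen and neck with black card, and normalize to each animal's baseline.
- If LPS works but the material does nothing, even by lavage and qPCR, the dose may be too low, the peak missed or the material inactive. Try a higher dose and image at 2, 6, 24, 48 and 72 hours.
- If LPS produces few or erratic neutrophils, suspect delivery. Check with dye, and use oropharyngeal aspiration or intubation if intranasal doses are being swallowed.
- If lungs are inflamed but remain dim after excision, even in added luciferin, the reporter is too insensitive or poorly suited to that tissue or pathway, and another line or readout is needed. Mild sterile particles can inflame the lung yet leave NF-kB-GFP reporter staining blank while LPS stains strongly, although luciferase lines may do better.

To reduce scatter, give fresh luciferin at 150 mg/kg and image every few minutes for half an hour, comparing peak photon flux. Ten minutes may fall on the rising curve, and a uniformly dim mouse usually indicates a misplaced injection.

If only LPS remains detectable in living mice, make lavage counts and lung cytokines the primary endpoints. To learn which cells respond, use qPCR of target genes in purified populations, without requiring reporter signal.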